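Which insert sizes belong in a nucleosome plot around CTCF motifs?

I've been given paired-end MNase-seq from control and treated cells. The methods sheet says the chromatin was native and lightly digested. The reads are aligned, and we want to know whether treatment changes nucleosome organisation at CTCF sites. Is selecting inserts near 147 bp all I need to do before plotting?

Select about 162–188 bp instead, and omit 138–161 bp from that plot. Gentle digestion leaves linker on many flanking nucleosomes, whereas occupied CTCF sites can give central pieces of about 122–137 bp with a longer tail. An ordinary mononucleosome filter may therefore display bound factor as a nucleosome. Give 122–137 bp its own profile.

Findings differ between laboratories, so test these limits. Graph insert length against midpoint offset in whichever condition binds most strongly, and start the long class above the central cloud.

Hold the windows constant across similarly digested samples. Tally midpoints per 10 bp, take a three-bin running average, and scale each profile by its regional mean. Expect short inserts on the motif and long ones in arrays beside it. Cluster on the bound condition's central signal and reuse those groups throughout.

The centre could also contain fragile nucleosomes, which your cutoff would hide. Before assigning it, see whether central H3 ChIP signal falls with heavier digestion. Any claim of CTCF loss needs CTCF ChIP in both conditions.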